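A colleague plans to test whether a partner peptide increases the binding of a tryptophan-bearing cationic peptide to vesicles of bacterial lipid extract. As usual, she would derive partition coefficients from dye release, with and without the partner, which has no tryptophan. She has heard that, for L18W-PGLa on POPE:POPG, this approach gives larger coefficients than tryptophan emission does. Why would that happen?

They are indeed larger, by up to about eightfold. Release may reflect insertion, translocation and defects besides binding, emission may register some attached peptide as free, or mismatched concentrations may contribute. Her system could share the gap, so extra release need not mean extra binding.

With and without the partner, she should test both estimates against free peptide left after removing vesicles, at two or three matched compositions. She should then try resolving spectra into free and bound bands across her working concentrations, letting separation overrule them in any conflict.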